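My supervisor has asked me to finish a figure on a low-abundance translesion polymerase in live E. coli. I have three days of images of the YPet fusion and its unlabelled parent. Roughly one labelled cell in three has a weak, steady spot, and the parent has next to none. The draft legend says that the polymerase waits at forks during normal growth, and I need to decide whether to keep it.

What would I see if it bound nothing? Possibly this same picture, since loose fluorophore can make steady, fork-like spots about this often, and unlabelled cells would never reveal that. Experience varies among labs, so I'll test it by putting YPet alone behind the polymerase's own expression signals. The legend survives only if the fusion repeatedly outscores both that strain and non-replicating cells. Otherwise I'll write that binding wasn't detected, quoting a limit set with replisome subunits of known copy number. Rare or brief visits would still be possible.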